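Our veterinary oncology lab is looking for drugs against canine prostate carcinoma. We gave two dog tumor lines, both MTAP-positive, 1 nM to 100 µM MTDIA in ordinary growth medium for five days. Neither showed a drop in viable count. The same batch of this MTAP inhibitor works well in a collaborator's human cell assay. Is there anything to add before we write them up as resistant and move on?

Yes, they need a much longer exposure with added methylthioadenosine (MTA). Human prostate cells can appear unaffected for about a week and still show nanomolar IC50s at 12 days, perhaps because extra MTAP protects them initially. Your collaborator's result verifies only the batch. Plain medium also lets the MTA that should accumulate leak away from the cells.

Repeat your dose range with 0, 10 and 20 µM MTA, including drug-free cultures at each level, for a minimum of 12 days. Change the medium and both additives every other day. On days 4, 8 and 12, count a small sample and reseed the rest with more room. Adjust for the cells you removed, then express each count as a fraction of its MTA-matched control. Read the IC50 at 0.5 and quote it with its duration and MTA level.

This schedule comes from limited experience with human cells, so find the timing for dog cells by continuing until any IC50 holds steady. Write "resistant" only if the curves remain flat from start to finish.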